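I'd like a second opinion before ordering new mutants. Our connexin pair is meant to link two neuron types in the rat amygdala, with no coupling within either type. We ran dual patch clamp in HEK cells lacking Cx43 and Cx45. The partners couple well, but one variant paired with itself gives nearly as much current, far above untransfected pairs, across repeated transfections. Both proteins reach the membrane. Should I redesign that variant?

The usual response is to redesign any self-coupler, which can waste a good protein when the only evidence comes from Xenopus oocytes, since that coupling may be undetectable in mammalian cells. Your currents already come from mammalian cells with native coupling removed, so go ahead and redesign. Put the new mutants through the same recordings, testing each against itself and its partner, and check docking with Cx36 and Cx43. Advance to rats when the partners couple and unwanted pairings remain at background, with uncertainty small enough to exclude a meaningful leak.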